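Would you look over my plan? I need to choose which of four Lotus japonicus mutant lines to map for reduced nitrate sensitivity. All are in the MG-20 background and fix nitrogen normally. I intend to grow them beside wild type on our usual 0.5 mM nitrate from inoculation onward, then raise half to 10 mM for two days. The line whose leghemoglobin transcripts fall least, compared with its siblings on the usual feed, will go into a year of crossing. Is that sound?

I wouldn't choose a line from that comparison alone. A small fall could mean that a line resists nitrate, or that it is so sensitive that your usual feed has already repressed it.

In MG-20 raised without nitrate, two days at 0.5 mM can lower leghemoglobin transcripts by something like one-third to two-thirds. Whether continuous feeding does the same isn't established, as plants might acclimate or use up the nitrate between waterings. Your mutants may also differ from their parent, so each needs its own baseline.

1. Raise every genotype on nitrogen-free B&D until four weeks after inoculation. Since they all fix, they don't need nitrate to sustain them.
2. Give separate groups 0, 0.5 or 10 mM KNO₃ for two days, with another on 10 mM KCl to detect salt effects.
3. Collect nodules at a single age, because Lb1 and Lb2 decline in older nodules.
4. Quantify each gene separately by qRT–PCR. Distinguish Lb1 with a primer in its 3′ untranslated region and Lb2 with one in its 5′ untranslated region.
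5. Normalize to the geometric mean of two stable genes, such as ubiquitin and eIF4A, then divide by the same genotype's 0 mM value.

If you would rather screen on continuous feed, test it first. For each genotype, grow about five plants on it and five without nitrate, and compare transcripts, plant mass and nodule mass at matched ages. Where growth or nodule development differs, give some nitrate-free plants 0.5 mM for two days to separate nitrate's effect from development. Your original design is acceptable if this excludes a difference large enough to change the ranking, provided you describe it as low versus high nitrate.

Otherwise, follow the five steps and cross the line that retains the largest share of its own nitrate-free expression, provided it clearly outperforms wild type.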